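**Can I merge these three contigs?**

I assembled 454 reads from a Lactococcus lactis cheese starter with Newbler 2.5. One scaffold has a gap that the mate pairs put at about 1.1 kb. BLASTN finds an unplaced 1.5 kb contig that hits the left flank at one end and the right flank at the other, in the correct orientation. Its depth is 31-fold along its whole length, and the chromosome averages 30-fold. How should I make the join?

**Best answer**

The usual approach is to require overlaps that run right to the contig ends and merge across them. Its flaw appears when the bridge is a collapsed repeat. Such a contig pools reads from several loci and may end in sequence from just one, so true joins at the other loci get rejected.

Your bridge, however, has 31-fold depth against a background of 30-fold, which means one copy. There is no second locus to contribute a foreign tip, so go ahead as usual.

Align the contig with both flanks and confirm that each overlap is nearly identical and reaches the ends. Merge them, counting the shared bases once. The added length is the contig length minus both overlaps, and it should be close to 1.1 kb. Then remap the reads and check for even depth and correctly spaced pairs across both joins.

If an alignment stops well short of an end, do not trim the contig to make it fit. Inspect the reads for poor base calls or a wrong placement.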